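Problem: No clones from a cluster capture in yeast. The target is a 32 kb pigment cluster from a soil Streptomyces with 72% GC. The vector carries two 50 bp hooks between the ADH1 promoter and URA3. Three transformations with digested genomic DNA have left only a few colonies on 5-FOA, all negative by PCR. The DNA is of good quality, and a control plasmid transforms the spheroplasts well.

Such plates arise when 5-FOA removes reclosed vector but little capture occurs, probably because short hooks recombine poorly. You cannot lengthen them much in place, since only about 130 bp fits between promoter and gene. Instead, put roughly 1 kb of each cluster boundary on either side of the whole pADH1-URA3 cassette, and linearize in a short linker between promoter and URA3. Keep the 5-FOA: reclosure restores URA3 and kills the cell, while capture removes the cassette. Evidence for this layout is limited, so check survivors by PCR at both ends and the middle.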